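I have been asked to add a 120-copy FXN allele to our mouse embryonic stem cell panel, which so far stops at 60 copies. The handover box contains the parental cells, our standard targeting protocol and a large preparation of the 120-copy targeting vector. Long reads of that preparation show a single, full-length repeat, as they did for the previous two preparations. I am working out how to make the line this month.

If longer vectors were collapsing, I would have to enlarge the integrated tract. For FXN, that would mean an adjacent cut with wild-type Cas9, since nicking may produce no gains, followed by screening hundreds of colonies for a few expansions. Experience with that route is mixed, so I would pilot it first. However, this vector holds its length and already carries exactly the allele we want. I will target it as usual, select colonies, verify both junctions, and check the integrated repeat by PCR and long-read sequencing.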